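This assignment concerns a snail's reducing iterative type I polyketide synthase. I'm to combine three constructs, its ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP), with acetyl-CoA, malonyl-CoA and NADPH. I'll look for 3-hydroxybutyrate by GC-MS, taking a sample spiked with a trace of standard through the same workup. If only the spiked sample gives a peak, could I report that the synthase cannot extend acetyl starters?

Losing product during extraction is the obvious fear, but recovering the spike would answer that.

I'm more troubled by judging a whole assembly from its loose pieces. Surroundings can hold partners in a productive arrangement, and a minimal mixture loses that help. Trimers of the synaptic scaffold gephyrin form no stable complex with shortened collybistin in plain buffer, yet do with brain lipids, probably because these favour a further gephyrin contact.

My ACP will lack its attachment to the ketosynthase, so I might blame the starter for a failed protein encounter. One bird synthase's excised ACP loads properly but yields nothing with its active ketosynthase, possibly for this reason. I don't know whether the snail's does likewise, so I couldn't make that claim.

I'll add a reaction with *E. coli* holo-ACP to the first run, since this naturally independent carrier can work where retuning constructs and conditions doesn't. I'll match both carriers at 100 µM holo-protein and confirm their loading, along with acetyl priming of the ketosynthase. Ketosynthase-dependent product with either would show that acetyl can be extended. With none from either, I'll also suspect the ketosynthase fragment and test the undivided enzyme.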